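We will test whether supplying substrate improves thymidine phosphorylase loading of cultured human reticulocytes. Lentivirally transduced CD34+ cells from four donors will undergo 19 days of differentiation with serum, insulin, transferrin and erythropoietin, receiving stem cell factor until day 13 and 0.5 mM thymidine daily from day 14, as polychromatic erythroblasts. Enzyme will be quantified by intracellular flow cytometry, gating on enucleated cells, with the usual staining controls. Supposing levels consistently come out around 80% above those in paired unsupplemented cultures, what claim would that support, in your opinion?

Substrate binding can plausibly protect thymidine phosphorylase from degradation during maturation, but 0.5 mM thymidine can also inhibit DNA synthesis by depleting dCTP. Fewer divisions could leave larger reticulocytes containing more of every protein. To explain an 80% rise alone, however, most recovered cells would have to skip a division and still enucleate. Polychromatic erythroblasts are already approaching cell cycle exit, and the expressed enzyme consumes thymidine between doses, so a partial contribution is more plausible than a complete explanation. Cell counts, enucleation rates and forward scatter from the same cultures would reveal an effect that large.

Bound substrate might also alter antibody recognition, but thymidine binds reversibly and should largely disappear during permeabilisation and washing, making such a large staining artefact unlikely.

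The result would support the claim that late thymidine supplementation raises immunoreactive thymidine phosphorylase per enucleated cell about 1.8-fold under these conditions, which is improved loading. Protection from degradation would be a reasonable but unproven explanation. Claiming stabilisation would require a turnover measurement, and claiming greater catalytic capacity would require an activity assay on washed reticulocytes.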